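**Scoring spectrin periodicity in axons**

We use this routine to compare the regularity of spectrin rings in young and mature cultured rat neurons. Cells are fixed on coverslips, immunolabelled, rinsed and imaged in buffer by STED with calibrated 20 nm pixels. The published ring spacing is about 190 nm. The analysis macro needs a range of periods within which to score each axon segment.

Most people would centre the range on the published 190 nm, and that is correct here. A literature spacing becomes an unreliable guide when it is scaled by the swelling of an expansion gel, because individual structures may enlarge by a different factor. These neurons go straight from labelling to imaging, so distances in the image are already on the native scale.

1. Select straight, isolated segments that stay in focus, because bends and crossings blur the repeat.
2. Draw an intensity profile along each axon, since the rings repeat in that direction. Use equal lengths so that scores are comparable.
3. Set the macro to about 160–220 nm. This brackets the known spacing and allows for ordinary variation.
4. Subtract each profile's mean and score the fraction of Fourier power within that range, so that overall brightness does not drive the result.
5. Report the score and the peak period, calculated as 1/frequency, without rescaling. Keep the settings identical for both ages so that the analysis introduces no difference between them.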